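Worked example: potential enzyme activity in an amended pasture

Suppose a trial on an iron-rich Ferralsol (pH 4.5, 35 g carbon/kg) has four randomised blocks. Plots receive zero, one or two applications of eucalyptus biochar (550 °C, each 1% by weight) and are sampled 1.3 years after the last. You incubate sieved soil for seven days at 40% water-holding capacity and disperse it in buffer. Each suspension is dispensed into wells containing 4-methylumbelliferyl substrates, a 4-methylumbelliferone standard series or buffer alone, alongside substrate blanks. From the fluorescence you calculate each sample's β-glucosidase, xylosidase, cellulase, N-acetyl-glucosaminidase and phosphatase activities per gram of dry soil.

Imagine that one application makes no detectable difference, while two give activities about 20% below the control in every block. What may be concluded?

Fluorogenic enzyme assays originated in clear solutions, where the product stays dissolved, its light escapes and the substrate remains available. An iron-rich soil containing biochar guarantees none of these. Oxides and char absorb light, and char can bind methylumbelliferone, so calibration in buffer alone could easily produce a false 20% decline. Here, however, the standards are prepared in each sample's own suspension. They undergo essentially the same quenching, sorption and pH effects as the released product, so those losses are corrected sample by sample.

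The standards do not correct for sorption of substrate. However, char is at most about 2% of the soil, has weathered for over a year and is diluted into a slurry, leaving roughly tens of micrograms in a typical well. At the excess substrate concentrations used for potential activity, it would have to remove a large share of each substrate to slow the reactions by a fifth, which is unlikely. Simple dilution of soil by char accounts for only about 2%.

The supported conclusion is that two applications lowered the potential activities of these five hydrolases by about 20% per gram of dry soil, consistently across blocks, 1.3 years after amendment and under the stated incubation conditions. One application had no detectable effect, which does not establish a threshold or exclude a smaller decline. The measurements do not distinguish reduced enzyme production from inactivation on char surfaces, and they describe catalytic capacity rather than decomposition rates in the field.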